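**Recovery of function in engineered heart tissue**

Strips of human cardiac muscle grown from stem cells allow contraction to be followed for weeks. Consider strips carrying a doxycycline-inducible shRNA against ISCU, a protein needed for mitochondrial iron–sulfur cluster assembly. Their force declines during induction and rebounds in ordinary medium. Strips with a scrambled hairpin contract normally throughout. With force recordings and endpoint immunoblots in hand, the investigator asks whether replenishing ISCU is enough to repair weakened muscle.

The inducer and the knockdown act on the same organelle. Doxycycline slows mitochondrial translation, which healthy muscle may tolerate but ISCU-depleted muscle may not. Changing the medium thus lifts a possible stress just as it permits ISCU to return. Scrambled controls lack the vulnerability, so their steady force fits either explanation.

The remedy is to replenish the protein while the drug stays. Introduce synonymous changes into ISCU cDNA so that the hairpin cannot recognize it, and titrate a vector carrying it to approximately normal expression. After force declines, randomly assign strips of comparable strength to this vector or an empty one, at the original doxycycline concentration. Run washout, uninduced and drug-treated scrambled strips alongside, and transduce some healthy strips to detect toxicity. Measure force, ISCU and aconitase activity before treatment, early in recovery and at the end.

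Greater force with the restoring vector supports repair by ISCU. Recovery confined to washout, particularly before ISCU rises, points toward drug relief, provided that poor delivery, overexpression and cell loss are excluded. Support for selective sensitivity is limited and inconsistent across laboratories, so test doxycycline on strips depleted independently.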